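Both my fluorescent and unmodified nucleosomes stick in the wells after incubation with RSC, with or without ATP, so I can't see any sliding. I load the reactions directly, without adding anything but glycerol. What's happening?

Most likely RSC is still bound to your nucleosomes. It is a complex of over a megadalton that binds tightly with or without ATP, so the bound material barely enters a native gel. Sliding may be working perfectly well, but you need to compete RSC off before loading to see it.

At the end of the reaction, add about 1 µg of unlabelled plasmid or sheared salmon sperm DNA per 10 to 20 µL, together with EDTA in excess of the magnesium, typically 10 mM final. The EDTA stops remodelling while the DNA captures RSC. Leave it for 10 to 15 minutes on ice, add glycerol to 5%, and load on a pre-run 4.5 to 5% native polyacrylamide gel in 0.25 to 0.5× TBE, kept cool. Don't add the competitor at the start, because it will inhibit the reaction.

On the next gel, run nucleosomes alone, nucleosomes with stop mix, and RSC reactions with and without ATP, each stopped with 0, 0.5, 1 or 3 µg of competitor. Use the lowest amount that restores the starting band without ATP. With ATP, a centrally positioned nucleosome should generally give faster bands as it moves towards the DNA ends. Competitor also takes up DNA stains, so use intact plasmid for the unmodified samples, since it stays well above the nucleosomes, and scan the fluorescent ones before staining.

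If material still sticks, you may have enough RSC to cause aggregation. Titrate it down, starting with about 1 to 10 nM against 20 to 50 nM nucleosomes, and compensate with a longer incubation. Bringing KCl to about 150 to 200 mM at the stop and including 0.05% NP-40 can also help release it.

Should nucleosomes stick even without RSC, compare the stock with a sample in reaction buffer. Sticking only in buffer calls for less free magnesium, around 2 mM, whereas a stock that sticks probably needs reconstituting at a lower octamer-to-DNA ratio.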